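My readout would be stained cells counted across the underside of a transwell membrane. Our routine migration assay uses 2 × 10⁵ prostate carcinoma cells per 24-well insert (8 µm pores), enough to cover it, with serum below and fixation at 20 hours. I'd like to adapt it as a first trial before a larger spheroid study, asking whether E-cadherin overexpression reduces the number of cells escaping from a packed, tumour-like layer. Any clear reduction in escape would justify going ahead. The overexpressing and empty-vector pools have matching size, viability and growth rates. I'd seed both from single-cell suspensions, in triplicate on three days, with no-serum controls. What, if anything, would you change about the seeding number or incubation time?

The insert has about 0.33 cm² of membrane, so 2 × 10⁵ cells gives roughly 6 × 10⁵ per cm², or 170 µm² each. That is about the footprint of a rounded cell 15 µm across, so they will be touching as soon as they settle. Such crowding would bother me in a test of single-cell motility, but here a packed layer is the point.

If E-cadherin holds cells in that layer, I expect fewer on the underside at 20 hours. Could I get the same drop without any effect on escape? Larger cells might pass through the pores less easily, and dying or slower-growing cells would leave fewer to count, but size, viability and growth all match. A seeding error is unlikely to favour the same pool across triplicates on three days, and the no-serum wells will show how much passage happens without the attractant.

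The single-cell start needs more thought, since some cells could cross before junctions form. However, cadherin contacts begin forming within an hour or so of cells touching, while attaching and squeezing through an 8 µm pore generally takes hours. Most of the incubation should therefore be spent with contacts in place. An early wave common to both pools would dilute a difference somewhat, but would not create one.

The overexpressing cells might also cluster as they settle, or move less well individually. Staying with neighbours instead of entering a pore is part of the effect being sought. Slower individual movement would look the same in these counts, so I couldn't attribute a reduction specifically to junctions. But either route means fewer cells leaving a packed layer, and any clear reduction justifies the spheroid study, so separating them wouldn't alter the decision.

Could 20 hours be long enough to fill the underside and hide a difference? This density and duration already serve as the routine counting assay, and the expected change is downward. Shortening it would give more weight to the period before junctions mature, while seeding fewer cells would weaken the packing I want.

I would change neither. I'd seed 2 × 10⁵ cells per insert and fix at 20 hours, with the replicates and controls as planned.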